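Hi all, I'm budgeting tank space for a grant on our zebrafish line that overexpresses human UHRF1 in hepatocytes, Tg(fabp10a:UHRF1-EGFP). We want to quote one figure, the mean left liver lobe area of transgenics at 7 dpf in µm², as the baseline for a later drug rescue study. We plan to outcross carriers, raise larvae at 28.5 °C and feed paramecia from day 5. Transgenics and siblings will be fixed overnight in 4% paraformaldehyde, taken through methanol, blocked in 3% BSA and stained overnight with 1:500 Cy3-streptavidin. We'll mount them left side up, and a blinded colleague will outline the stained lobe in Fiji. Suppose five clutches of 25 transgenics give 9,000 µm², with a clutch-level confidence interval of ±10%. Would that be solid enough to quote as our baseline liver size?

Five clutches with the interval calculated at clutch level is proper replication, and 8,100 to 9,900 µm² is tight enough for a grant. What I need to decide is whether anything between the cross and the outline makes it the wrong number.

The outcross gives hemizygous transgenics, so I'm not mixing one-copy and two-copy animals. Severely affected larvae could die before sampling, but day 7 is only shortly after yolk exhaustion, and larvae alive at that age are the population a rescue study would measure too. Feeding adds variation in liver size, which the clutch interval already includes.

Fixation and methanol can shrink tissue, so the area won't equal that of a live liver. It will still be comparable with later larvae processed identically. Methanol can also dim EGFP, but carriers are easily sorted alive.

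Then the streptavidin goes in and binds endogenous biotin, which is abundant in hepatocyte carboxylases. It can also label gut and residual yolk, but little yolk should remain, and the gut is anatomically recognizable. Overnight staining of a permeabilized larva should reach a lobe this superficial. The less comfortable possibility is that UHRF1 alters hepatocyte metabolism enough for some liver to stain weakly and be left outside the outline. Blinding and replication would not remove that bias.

Would anything in the plan distinguish a small liver from a poorly stained one? Bright siblings would show that the reagent worked, but their hepatocytes lack the transgene. I need a second view of the transgenic liver itself, and its EGFP offers one.

I could not have predicted from the protocol whether the stain actually fails. That comes from limited experimental evidence on UHRF1-overexpressing larvae, whose livers stain at 5 dpf but lose the signal by 7 dpf while remaining visible by EGFP. Siblings keep staining. Loss of hepatocyte functions is the suspected cause, and other lines need not behave this way. Here, though, a Cy3 outline would understate the lobe or miss it altogether.

I would therefore not quote 9,000 µm². I would keep five clutches of 25, trace the 7 dpf transgenics by EGFP, and use Cy3 for siblings. A small extra group at 5 dpf, traced independently in both channels, would show whether the labels give matching areas while both are present. That group would also reveal whether EGFP survives the methanol, with anti-GFP staining needed if it does not. The baseline to quote is the resulting projected EGFP area in fixed larvae, with its own clutch-level interval.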